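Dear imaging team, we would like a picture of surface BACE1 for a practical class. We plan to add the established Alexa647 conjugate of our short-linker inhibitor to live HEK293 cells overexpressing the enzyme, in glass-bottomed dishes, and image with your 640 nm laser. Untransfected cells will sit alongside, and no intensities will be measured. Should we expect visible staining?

Your probe carries a label about as large as the part that binds. An attachment on that scale can change a molecule's contacts with its target, and here it does: Alexa647 makes this inhibitor roughly ten times less potent, whereas the rhodamine Alexa488 improves it.

Whether that costs you the picture depends on the preparation. The Alexa647 probe fails after paraformaldehyde fixation and on endogenous enzyme in brain sections. Your cells are unfixed and overexpressing, which is where it works.

So yes, expect surface staining on the transfected cells. Use the conjugate you have, and image both dishes live with the same settings, as planned.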